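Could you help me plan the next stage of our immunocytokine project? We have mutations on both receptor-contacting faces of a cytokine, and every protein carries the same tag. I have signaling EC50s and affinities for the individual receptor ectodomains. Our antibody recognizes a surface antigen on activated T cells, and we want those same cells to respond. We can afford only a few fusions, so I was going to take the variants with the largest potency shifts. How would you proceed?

Base the shortlist on loss of binding to whole cells. A large potency shift can come from a variant that docks normally through one chain and struggles to engage the second. That molecule is already held at the membrane, so your antibody may do almost nothing for it. You want a variant whose missing function is the attachment that the antibody supplies.

1. Stain cells expressing the complete receptor with each variant and wild type, using the common tag for flow detection. Leave the targeting antibody out, since it would dominate binding. Begin at 10 pM to 1 µM and adjust until wild type saturates. Subtract the signal on receptor-negative cells, then repeat on activated T cells.
2. Keep variants with greatly diminished staining that still signal at high doses. Move normal binders down the list, however poor their ectodomain affinities look. Those affinities only locate the defect.
3. Fuse each finalist to your antibody and to an irrelevant one in the same format. Titrate them on reporters with and without antigen, spanning wild-type through untargeted-variant potency. Rescue equals EC50(control fusion) / EC50(targeted fusion). Expect about one for a variant that still binds cells. For the others, it has to be measured.
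4. Verify that rescue is absent without antigen and falls as you add free blocking antibody.
5. Mix dye-labeled antigen-positive and unlabeled antigen-knockout activated T cells equally. Stimulate for 30 minutes and stain for the relevant phospho-STAT. Only antigen-positive cells should respond more to the targeted fusion than to the control.
6. Count antigen and receptors with calibration beads and saturating antibodies. Reporters can overexpress both, so compare their ratio with that on your intended T cells.

This guidance rests on limited IL-12 work, which makes step 3 the real test for your cytokine. It does not cover protease-activated designs or delivery to neighboring cells.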